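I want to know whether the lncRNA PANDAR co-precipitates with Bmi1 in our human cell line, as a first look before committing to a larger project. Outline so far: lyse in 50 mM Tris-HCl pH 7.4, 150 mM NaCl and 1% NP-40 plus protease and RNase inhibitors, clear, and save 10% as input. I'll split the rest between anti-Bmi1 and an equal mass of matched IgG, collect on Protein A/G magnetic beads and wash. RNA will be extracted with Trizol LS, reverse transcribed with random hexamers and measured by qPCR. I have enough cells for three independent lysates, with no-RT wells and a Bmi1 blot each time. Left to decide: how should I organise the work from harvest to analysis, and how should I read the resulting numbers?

Native RNA immunoprecipitation recovers RNA that stays with a protein through lysis and washing, whether bound directly or through partners. Input measures how much RNA was available, and IgG measures what beads and antibody collect without Bmi1.

Could Bmi1 complexes bring down long nuclear RNAs generally? They could, and IgG would not reveal that. It would matter for a claim that Bmi1 selects PANDAR, but I am only asking whether PANDAR comes down at all. The design answers that, and selectivity belongs in the follow-up, for which I can keep spare cDNA.

I'll harvest three independent cultures, keep the lysates cold and process each antibody pair together. After saving input, I'll incubate equal volumes with antibody for a few hours at 4°C, add beads for an hour and wash four or five times. Equal small portions go to the Bmi1 blot and the rest into Trizol LS. Input and both precipitates get the same extraction, DNase treatment and resuspension volume. I'll reverse transcribe equal volumes, then run qPCR with no-RT and no-template wells.

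Each precipitation receives 45% of the lysate against 10% for input, so I subtract log2(4.5), or 2.17 cycles, from the input Ct. With efficient primers, percent input is 100 × 2^(adjusted input Ct − IP Ct), corrected for the portion blotted. Enrichment is 2^(IgG Ct − Bmi1 Ct). I'll plot all three pairs, reporting only percent input if IgG is undetectable.

A run counts if Bmi1 is recovered, input PANDAR amplifies well and no-RT wells are negative or at least five cycles later. Several-fold enrichment in all three lysates means PANDAR co-precipitates with Bmi1 and merits follow-up. Recovery close to IgG means no detectable association under these conditions.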